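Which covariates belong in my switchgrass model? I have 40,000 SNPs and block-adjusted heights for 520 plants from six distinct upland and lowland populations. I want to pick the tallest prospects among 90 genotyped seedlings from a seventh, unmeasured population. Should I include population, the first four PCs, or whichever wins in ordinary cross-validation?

Use neither by default. Build the relationship matrix across all 610 plants, fit GBLUP with just an intercept, and sort seedlings by predicted breeding value. For a population outside training, expect a population factor to shave several hundredths off the within-population correlation. PCs often do little but sometimes cost several tenths. Ordinary cross-validation can show a tie because it never tests an unfamiliar population. Not everyone finds these penalties, so check yours: train on five populations, score within the sixth, and rotate. Inspect the worst result, and require consistent gains before adding covariates.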